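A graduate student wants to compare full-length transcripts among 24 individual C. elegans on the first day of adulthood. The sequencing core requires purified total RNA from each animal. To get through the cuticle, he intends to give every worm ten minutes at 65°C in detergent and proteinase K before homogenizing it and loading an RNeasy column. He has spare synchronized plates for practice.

**1. Which decision most affects his RNA quality?**

The decision to predigest matters most, and he should skip that step. It can pull an integrity score from the top of the scale to around the middle, probably by giving nucleases time to act. Bead-milling whole worms recovers roughly the same quantity with little damage, so softening buys him nothing.

**2. How should he process each animal?**

He can begin with tubes holding a 5 mm steel bead and 350 µL of RLT supplemented with 1% beta-mercaptoethanol. As soon as the washed worm is in, he mills at room temperature and 20–30 Hz for 2 minutes in each rack orientation. He pellets debris for 3 minutes at top speed, mixes the liquid 1:1 with 70% ethanol, and column-purifies, eluting in the minimum volume.

**3. How will he know that it works?**

Concentration cannot tell him, and single-worm integrity is largely inferred from pools. His spare plates should supply triplicate pools of about 30 for capillary electrophoresis, with a target RNA Quality Number of at least 8. Later, he should inspect individual libraries for shortened cDNA and 3′ bias.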